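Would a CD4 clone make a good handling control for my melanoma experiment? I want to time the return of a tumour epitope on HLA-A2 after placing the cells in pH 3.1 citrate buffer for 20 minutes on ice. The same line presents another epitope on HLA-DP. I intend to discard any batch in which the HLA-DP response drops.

Use mock-treated cells and a viability stain as your controls. In Epstein–Barr virus-transformed B cell lines, that exposure removes detectable class II epitopes along with class I, yet the cells survive and present again. Whether HLA-DP on melanoma follows suit needs testing, but if so, you would discard good batches.

Compare mock, one-to-three-minute and 20-minute treatments. Neutralise, wash, and test viability and both clones' recognition of fixed samples immediately and after two days' reculture. Time resupply using the mildest exposure after which cells survive and recognition disappears and returns.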